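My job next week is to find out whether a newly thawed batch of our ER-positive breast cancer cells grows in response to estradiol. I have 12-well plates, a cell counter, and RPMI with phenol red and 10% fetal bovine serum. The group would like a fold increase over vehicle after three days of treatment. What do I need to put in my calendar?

The fold increase comes from two growing populations, and both alter the medium they sit in. ER-positive lines such as T47D and MCF-7 release something that speeds baseline growth and reduces what estradiol adds. If I dosed once and walked away, I could get a ratio near one from perfectly responsive cells, and be tempted to blame the thaw or estrogen in the serum. A bigger dose would not rescue it. Getting rid of the used medium is what increases the response, so this job needs me at the hood every day.

I will seed about 10,000 cells/mL on Monday. On Tuesday I will draw off all the medium and put on fresh medium with about 1.1 nM estradiol or vehicle. Wednesday and Thursday get the same complete exchange. I should expect it to slow the controls, which is why they must be handled exactly like the treated wells.

I am booking the hood for Monday through Thursday mornings and the counter for Friday, when I will report the mean estradiol count over the mean vehicle count.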